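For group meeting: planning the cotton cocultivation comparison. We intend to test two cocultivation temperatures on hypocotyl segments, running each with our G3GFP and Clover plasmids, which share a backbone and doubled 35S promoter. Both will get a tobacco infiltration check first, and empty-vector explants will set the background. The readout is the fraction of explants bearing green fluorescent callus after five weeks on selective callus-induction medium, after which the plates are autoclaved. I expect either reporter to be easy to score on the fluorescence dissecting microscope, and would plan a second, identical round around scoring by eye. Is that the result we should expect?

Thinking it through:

The first issue is whether the two reporters would be comparably visible. The shared backbone and doubled 35S promoter remove the main differences in delivery and transcription. Both proteins are bright green GFP derivatives, and although Clover's spectrum is slightly redder than that of EGFP, ordinary GFP optics detect it. A defective construct or a serious plant expression problem should show up in the tobacco infiltration.

Tobacco cannot establish the background in cotton, where wounded or browning tissue can fluoresce because of phenolic compounds. The empty-vector explants address that in the relevant tissue. Chlorophyll can mask GFP in leaves, but young hypocotyl callus is usually pale, so this should be a small problem. Healthy expressing sectors should stand out from dull, necrotic patches.

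Timing could matter if cocultivation temperature changed transient expression without changing stable transformation. After five weeks on selection, however, transient signal should have largely disappeared. Residual Agrobacterium is also unlikely to be mistaken for fluorescent growing callus. A modest brightness difference between reporters has little influence on a yes-or-no score per explant, and running both at each temperature keeps reporter identity from confounding the temperature comparison. Any effects on embryogenesis, regeneration or fertility fall beyond the point at which these plates are discarded.

Yes, both reporters will most likely be easy to score under the dissecting microscope. The comparison can go ahead as designed, with the second round planned around scoring by eye.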